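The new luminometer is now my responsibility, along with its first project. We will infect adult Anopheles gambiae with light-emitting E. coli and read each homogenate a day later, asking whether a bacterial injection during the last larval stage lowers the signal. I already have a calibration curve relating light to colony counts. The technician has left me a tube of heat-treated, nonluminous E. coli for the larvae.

Metamorphosis separates my two injections, and the first stimulus apparently has to outlast it. That heated tube may give no protection at all. I will inject live, nonluminous E. coli instead, about 34,000 colony-forming units in 69 nL per early fourth instar, expecting adult loads to fall by more than half. Survivors from that injection will emit no light. Because persistence is unproven, I will compare untreated, sterile broth, heat-killed and undegradable microsphere groups, and plate unchallenged adults for carryover. Protection from beads but not dead cells would support that explanation.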